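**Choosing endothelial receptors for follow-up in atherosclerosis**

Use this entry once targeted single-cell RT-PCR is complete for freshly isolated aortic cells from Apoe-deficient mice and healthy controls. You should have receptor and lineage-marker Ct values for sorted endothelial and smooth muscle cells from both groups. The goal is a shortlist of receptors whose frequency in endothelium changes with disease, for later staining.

Receptor frequencies depend on which cells you count. Aortic endothelium can carry faint Myh11 throughout, so a Myh11-negative filter may empty or skew your comparison.

1. Start with Gapdh- and Hprt-positive singlets lacking Ptprc, to remove failed captures and leukocytes.
2. Plot Myh11 in candidates against smooth muscle separately for each condition, because atherosclerosis lowers muscle Myh11. The background is sparsely documented, so verify it here.
3. Where faint signal is general, place the cutoff halfway between the median Ct values, within a clear gap. Accept Cdh5-positive cells with higher Ct or no signal, and flag overlaps. This separates traces from full expression.
4. Look for Gpr116 and Eltd1 with low or absent Lgr6 and Mrgprf, because one marker cannot settle identity. Disease also lowers Cdh5, Gpr116 and Lgr6.
5. Tabulate losses by condition, since unequal filtering can mimic regulation.
6. Compare the fraction of retained cells expressing each receptor. Shortlist changes that survive shifting the cutoff by one or two cycles and do not track residual Myh11, which could indicate muscle RNA.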